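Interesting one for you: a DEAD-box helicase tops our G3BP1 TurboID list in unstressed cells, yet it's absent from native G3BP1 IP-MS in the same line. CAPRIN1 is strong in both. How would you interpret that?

Most likely it's a real neighbour whose association doesn't survive lysis. TurboID accumulates encounters within roughly 10 nm, whereas IP needs a complex that withstands dilution and washing. CAPRIN1 binds G3BP1 directly and stably, so it shows that both methods worked.

I'd consider these explanations, in order:

1. The two share RNAs or touch briefly, as expected of a helicase that releases RNA during its ATPase cycle. Crosslinking cells with 0.1% formaldehyde for ten minutes may rescue the IP. Hydrolysis needs magnesium, so lysing and washing in 1 mM EDTA without magnesium or ATP may also preserve the complex. Some contacts need bound nucleotide instead, so test magnesium plus ATP or AMP-PNP alongside.

2. The helicase is labelling background, particularly if it's abundant. Check that it remains enriched over cytoplasmic TurboID expressed at a similar level.

3. Excess fusion protein is nucleating granules without stress. Image the fusion and biotin signal, and lower expression if you see foci.

4. The IP misses the complex because it pellets during clearing or the antibody blocks binding. Blot the pellet, then try a gentler spin or another epitope.

After checking the TurboID control, I'd run native IPs (EDTA, magnesium, and magnesium plus nucleotide) and a crosslinked IP with quick washes and IgG controls, blotting for the helicase, G3BP1 and CAPRIN1. If a native IP recovers it, RNase sensitivity would point to RNA bridging. Recovery only after crosslinking supports a labile association, though direct binding needs purified proteins to establish. If all are blank, try endogenous proximity ligation and describe the helicase as proximal to G3BP1.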